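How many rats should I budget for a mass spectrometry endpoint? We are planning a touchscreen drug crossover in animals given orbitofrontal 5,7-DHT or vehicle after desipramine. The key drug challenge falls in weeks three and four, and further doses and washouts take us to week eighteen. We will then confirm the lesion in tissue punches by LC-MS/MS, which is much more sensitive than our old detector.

A week-eighteen result could wrongly label a good lesion a failure. Locally depleted orbitofrontal serotonin can climb from about a fifth of sham to normal within roughly three months. Neither sensitivity nor extra rats can reveal a vanished deficit.

Budget for separate, identically infused rats and shams, collected at week three. Each group needs about 16 × (SD/difference)² + 1 for 80% power at two-sided 0.05. Assuming a 30-point SD and 80-point deficit, that means four, plus spares. The time course is uncertain, so also sample during any later crossover period your conclusions depend on.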